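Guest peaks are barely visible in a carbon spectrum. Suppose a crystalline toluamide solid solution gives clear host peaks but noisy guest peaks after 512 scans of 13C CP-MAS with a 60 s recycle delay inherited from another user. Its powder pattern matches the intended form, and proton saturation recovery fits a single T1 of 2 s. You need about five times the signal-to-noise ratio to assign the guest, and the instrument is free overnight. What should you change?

A hasty diagnosis would blame slow relaxation in the crystals, when the time is being lost to the inherited delay. With a T1 of 2 s, the protons have essentially recovered after 10 s, and the rest of each minute adds nothing.

Relaxation does become the obstacle in organic crystals whose proton T1 runs to hundreds or thousands of seconds. For those, dry milling a spare portion with anhydrous CuCl2 is worth trying, on thin evidence from benzamide:nicotinamide. This powder already relaxes quickly. Treating it would contaminate it with copper and risk a change of polymorph for little benefit.

Set the recycle delay to 1.3 times T1, or 2.6 s, provided that this respects the probe's duty-cycle limit for your decoupling conditions. Signal-to-noise grows with the square root of the scan count, so a fivefold improvement calls for 25 times as many scans at equal signal per scan. Each scan at the shorter delay gives about 73% of the full signal, which raises the requirement to roughly 24,000 scans, or about 18 hours. Start in the afternoon and run the untreated powder overnight.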